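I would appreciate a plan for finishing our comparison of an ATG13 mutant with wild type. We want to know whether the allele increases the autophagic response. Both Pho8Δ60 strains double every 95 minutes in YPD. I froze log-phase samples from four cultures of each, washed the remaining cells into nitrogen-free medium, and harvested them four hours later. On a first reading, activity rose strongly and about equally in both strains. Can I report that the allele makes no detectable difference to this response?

Yes, provided the normalized values agree with your first reading. Pho8Δ60 can hide real autophagy when cells divide rapidly during the measurement, because growth dilutes the activated enzyme. That is the reason for arresting fed cultures with hydroxyurea. Your cells spent the four hours without nitrogen, so they barely divided and the enzyme could accumulate. The standard comparison is appropriate, with no added arrest.

1. Process the starting and four-hour samples together, using the same lysis conditions and substrate batch for both strains.
2. Include a blank without lysate, and confirm that the strongest samples lie within the linear range. Halving the amount of lysate should halve the blank-corrected reading.
3. Measure protein in each lysate. Divide the corrected signal by the reaction time and the amount of protein in the reaction to obtain specific activity.
4. For each culture, subtract its starting activity from its four-hour activity. Average any technical repeats first, so that you end up with four independent increases per strain.
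5. Compare those increases with Welch's t-test. Report the difference between the means with its 95% confidence interval, and plot the individual cultures.
6. Look at the upper end of the interval. If it falls below the smallest enhancement that would matter to you, you have good evidence against such an effect. If the interval is wide, say that the estimate is imprecise.

If the strains still agree, write that the allele did not detectably increase bulk autophagy over four hours of nitrogen starvation. Keep that condition in the sentence. The YPD samples serve as starting values here, and they do not establish whether the allele is active in fed cells.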